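When does a working system give a blank result? Flow usually slows contractions in short pieces of rat lymph vessel. The same modest pressure difference rarely affects healthy longer pieces, probably because their greater resistance leaves too little fluid drag on the wall.

Likewise, a dilute genetic trigger that lights up neurons in the mouse hippocampus can leave cerebellar Purkinje cells dark, probably because they need more copies to start fluorescing. In both cases, settings that suit a ready responder conceal a reluctant one.

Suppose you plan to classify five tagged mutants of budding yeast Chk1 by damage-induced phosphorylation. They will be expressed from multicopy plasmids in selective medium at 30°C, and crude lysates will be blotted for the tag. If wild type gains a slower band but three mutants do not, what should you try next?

Here too, the test is proven only on an easy subject. Wild type corresponds to the short vessel or hippocampus, and weakly phosphorylated mutants could be misfiled as inert. The likely shortfall is in detection, however, so improve that rather than adding damage.

In fission yeast, a multicopy Chk1 mutant can be phosphorylated without visibly shifting, even beside a shifting wild type. In budding yeast this is a suspicion, to be checked before scoring "no":

1. Prepare damaged and untreated cultures, including wild type, empty vector and a phosphosite mutant.
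2. Immunoprecipitate the tag, starting from the fission yeast amount, about 10 mg of protein.
3. Blot for the tag and with a phospho-specific antibody validated for your protein. Fission yeast's phospho-S345 antibody may not transfer.
4. Accept a negative at that site only with comparable recovery, a responding wild type and blank negative controls.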